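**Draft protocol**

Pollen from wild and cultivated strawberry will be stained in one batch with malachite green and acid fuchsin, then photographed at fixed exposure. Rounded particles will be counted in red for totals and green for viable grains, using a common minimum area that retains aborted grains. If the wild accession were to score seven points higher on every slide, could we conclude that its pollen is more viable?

**Comments**

Staining variation would be most reviewers' objection, but the single batch largely answers it.

The weaker point is that particles qualify by outline alone. Such rules admit bystanders, and if one group has more bystanders, a false difference appears. Gel formulations can seem to differ in pore size simply because software treats trapped droplets in one as walls.

In some grapevines, viable grains carry small stained blobs, probably extruded cytoplasm, which add only to green. Strawberry needs checking, since one counted blob per ten viable grains would lift 70% to 77%, explaining your whole gap on every slide. Before concluding anything:

1. Examine both accessions for blobs, and measure them along with aborted and viable grains.
2. Keep the red minimum below the smallest aborted grains.
3. Give green its own minimum, just below the smallest viable grains in either accession.
4. Recount, and claim a difference in stained viability only if it survives and manual counts agree.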